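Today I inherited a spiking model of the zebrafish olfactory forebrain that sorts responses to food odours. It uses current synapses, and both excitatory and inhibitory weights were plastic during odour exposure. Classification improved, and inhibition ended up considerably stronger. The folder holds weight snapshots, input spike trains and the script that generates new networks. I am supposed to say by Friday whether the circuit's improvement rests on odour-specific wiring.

My first thought is to permute the weights. But if inhibition was fitted to each cell's drive, permuting could leave the busiest cells unchecked. I would be unable to tell lost learning from damage I had caused.

What I need is a network that never learned but has the final balance, since that alone might deliver almost everything. With current synapses, my balance g is mean inhibitory charge per spike over mean excitatory charge. I'll generate weights from the original distribution and multiply inhibition by g_final/g_original. Excitation was plastic too, so if it moved much, I'll match each connection type's mean instead.

I'll replay the same odours with learning disabled and compare rates, spike irregularity, correlations and variance in the leading components. Any adjustment of g must follow those statistics, without my looking at accuracy.

Then each frozen network gets a new classifier. Across seeds, held-out (trained − matched)/(trained − initial) tells me what balance leaves unexplained. If that is about zero, these odours don't require learned wiring. Close mixtures might, so I'll try those too.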